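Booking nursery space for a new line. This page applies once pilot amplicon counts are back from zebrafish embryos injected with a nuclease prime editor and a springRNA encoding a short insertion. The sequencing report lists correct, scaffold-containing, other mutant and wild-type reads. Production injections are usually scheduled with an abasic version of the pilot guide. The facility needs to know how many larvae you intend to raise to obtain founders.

1. Base the booking on exact reads divided by all reads, giving no credit for scaffold-containing reads. An abasic spacer suppresses those products in embryos without detectably making them exact, so counting them leaves you short of fish.
2. If that yield is low, pilot a pegRNA with a roughly 13-nt homology arm before booking, because it can deliver severalfold more exact alleles.
3. Disregard improvements measured only among edited reads, since these can occur with no extra correct alleles.
4. Keep numbers provisional until you have sequenced offspring, because germline transmission needs its own measurement.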